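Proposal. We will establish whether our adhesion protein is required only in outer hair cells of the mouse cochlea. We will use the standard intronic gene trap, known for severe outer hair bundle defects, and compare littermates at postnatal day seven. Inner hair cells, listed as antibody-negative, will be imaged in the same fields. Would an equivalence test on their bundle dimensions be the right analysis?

Review. Age-related degeneration, the customary objection, is irrelevant in week-old pups. My concern is that an obstructed gene is treated as an absent one, when modifications often leave some of the original activity. A plant receptor redesigned for a synthetic chemical, for instance, still answers weakly to its old hormone, probably through leftover affinity.

Here, splicing past the cassette might supply all that inner hair cells need. They would pass your equivalence test, and you would wrongly call the requirement selective. This is only a suspicion for your line, but the Sema6a trap, despite strong phenotypes, apparently keeps enough function to spare a whole retinal cell type.

Please run the analysis on a germline deletion, verified by western blot and matched to the trap for age and background. Re-examine inner hair cell expression across development with a tagged allele or single-cell sequencing, because staining can miss protein. Until then, report any negative result as "no defect was detected with this allele".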